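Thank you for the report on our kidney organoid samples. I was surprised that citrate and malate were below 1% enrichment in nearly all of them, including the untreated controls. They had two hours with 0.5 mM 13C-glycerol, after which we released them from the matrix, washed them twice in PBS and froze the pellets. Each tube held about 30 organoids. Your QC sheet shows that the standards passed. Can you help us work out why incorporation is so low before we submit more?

The likeliest explanation is that a short, low-dose glycerol pulse was swamped by unlabelled nutrients. Organoid media commonly contain 11 to 25 mM glucose, plus glutamine and often pyruvate, all of which feed citrate and malate. The passing standards make an instrument fault unlikely.

Limited glycerol use comes next, since kidney glycerol kinase is concentrated in proximal tubules, which are often immature in organoids. Harvesting may also have cost you label, because metabolites turn over and leak during matrix release and washing.

Before you submit more, we should check the existing data for peak intensity and, if captured, glycerol-3-phosphate. Label there would suggest downstream dilution, while none would suggest poor entry or harvest losses. Pool more organoids only if the peaks are weak.

For a pilot, try 2 mM uniformly labelled glycerol for 6 and 24 hours, comparing your usual medium with pyruvate-free medium containing 2 to 5 mM glucose. Use triplicates, with a no-tracer control and a 13C-glucose positive control. Skip matrix release, rinse for seconds in cold saline, and quench in 80% methanol on dry ice. Please include a matrix-only blank.

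If glucose labels citrate well but glycerol still does not, try up to six hours without glucose, checking viability. Even low glucose can suppress glycerol labelling in some cells, though this may not apply to organoids. If that fails too, check glycerol kinase expression and use labelled glucose or glutamine for your treatment comparison.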